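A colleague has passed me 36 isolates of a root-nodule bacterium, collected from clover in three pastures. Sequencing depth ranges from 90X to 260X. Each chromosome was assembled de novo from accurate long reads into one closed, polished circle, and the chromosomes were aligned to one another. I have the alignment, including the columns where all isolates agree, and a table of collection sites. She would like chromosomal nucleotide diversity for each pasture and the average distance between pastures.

Genomes called by mapping short reads to a reference look too much like that reference when they are shallow. The likely reasons are that divergent reads map poorly and that callers lean toward the reference base when evidence is weak. With data like that, a nearly threefold range in depth would send me to plot distance against depth and keep the genomes on the plateau. I would also avoid requiring calls in every isolate, since that preferentially removes variable sites.

These sequences, though, were each assembled from their own reads into a finished chromosome. No read had to match a reference, and no caller had a reference base to fall back on. The isolate at 90X has no more reason to resemble a reference than the one at 260X. A depth cutoff would only cost me isolates.

So all 36 go into the ordinary calculation. For each pair, I will count mismatches and divide by the aligned positions where both have a base, including invariant ones. The mean within each pasture is π, and the mean across two pastures is Dxy.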